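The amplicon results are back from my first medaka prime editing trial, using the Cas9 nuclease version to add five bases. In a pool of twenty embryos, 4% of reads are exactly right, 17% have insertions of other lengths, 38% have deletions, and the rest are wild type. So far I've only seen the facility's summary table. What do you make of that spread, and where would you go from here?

That's a workable first result, and the spread is what I'd expect from a nuclease prime editor. With 59% of reads altered, delivery and cutting are fine. The limit is repair, since only about one edited read in fifteen is exact. The deletions most likely come from ordinary end joining at the break.

Before changing anything, ask for the FASTQ files and run CRISPResso2 with your intended allele, because the 17% holds the most useful information. If those reads contain your five bases followed by scaffold sequence, reverse transcription is overrunning the template. If they contain your insert plus duplicated flanking sequence, the new strand is being end joined instead of annealing. If they're mostly a few unrelated bases, they're ordinary Cas9 insertions and priming is probably weak.

For scaffold run-on, add about 13 bases of homology if the template has none, so that annealing can exclude the extra sequence. In zebrafish, an arm tends to raise exact yield, whereas blocking run-on with an abasic spacer seems to add little. Medaka may differ, so compare designs by exact reads as a share of all reads. For duplications, try a shorter homology tail before removing it altogether. For weak priming, try primer-binding sites of about 8, 10 and 13 bases. In each case, check that the correct edit disrupts the PAM or seed, since recutting turns good alleles into deletions.

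Next I'd sequence 12 to 20 embryos individually, with a few uninjected controls to reveal strain polymorphisms and PCR artefacts. A pool can't tell you whether every embryo has 4% or a couple have 30%, and the latter would make prescreening by fin clip very worthwhile. Short amplicons also miss large deletions, so 4% may be a little generous.

If you want a line, start raising fifty or so injected fish now. Outcross those with the best fin clips first, screen about 100 embryos per founder in small pools, and confirm the allele by sequencing F1s. If you want to phenotype F0s, the indels will swamp your edit, and the nickase editor is cleaner, though probably less efficient. Should one redesign bring no gain, try Cas9 with a single-stranded oligo donor.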